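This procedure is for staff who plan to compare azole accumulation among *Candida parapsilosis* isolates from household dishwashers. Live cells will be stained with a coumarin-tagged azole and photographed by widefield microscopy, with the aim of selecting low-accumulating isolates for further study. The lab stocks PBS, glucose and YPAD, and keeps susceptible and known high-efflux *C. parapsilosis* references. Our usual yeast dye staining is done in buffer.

1. Plan to load in YPAD, which labels *C. parapsilosis*. In *C. albicans*, 1 µM probe leaves even susceptible cells dark in PBS with or without glucose, probably because accumulation depends on growth and ergosterol synthesis. Buffer conditions that suit rhodamine 6G can thus make a susceptible strain look resistant.

2. Confirm the medium for this species before staining isolates. Divide growing cultures of both references among PBS, PBS with 2% glucose, and YPAD. Add 1 µM probe, and image after two hours at fixed settings with unstained cells. Accept a medium that labels the susceptible reference and separates the pair, taking YPAD if it qualifies. Behavior in buffer may vary between species, and labeling alone does not guarantee separation.

3. For YPAD loading, dilute overnight cultures 1:50, shake for two hours at 30 °C, and add probe straight to the culture. This keeps cells in the working medium throughout loading.

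4. Use the smallest dose that gives clear labeling, beginning at 1 µM for two hours. Saturation can hide differences, and in *C. albicans* 10 µM saturates within that period.

5. Stop every sample after the same interval, then wash and mount in PBS. Signal from the more potent enantiomer rises abruptly in susceptible *C. albicans* beyond about 150 minutes, so uneven timing can pass for a strain difference.

6. Stain the susceptible *C. parapsilosis* reference in every session. Its labeling shows that loading worked. Another species cannot stand in for it, because species differ in brightness.

7. Determine minimum inhibitory concentrations separately before calling anything resistant. Fluorescence does not rank strains by susceptibility, even in YPAD.

8. Review the reference images first. If the reference is dark, repeat the session. If it is clearly labeled, select the dim isolates for further study.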